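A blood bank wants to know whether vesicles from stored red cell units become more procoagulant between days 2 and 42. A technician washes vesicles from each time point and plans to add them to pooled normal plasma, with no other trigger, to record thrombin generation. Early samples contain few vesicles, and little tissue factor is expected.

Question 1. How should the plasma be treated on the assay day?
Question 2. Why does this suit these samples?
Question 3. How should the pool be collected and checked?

Answer 1. Block its tissue factor pathway inhibitor (TFPI). Incubate thawed plasma with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, trying 100 µg/mL first, and use it in sample, blank and calibrator wells alike. Add neither corn trypsin inhibitor, which suppresses the contact-pathway signal, nor phospholipid, which masks differences between samples.

Answer 2. Merely withholding those additives leaves TFPI free to damp a feeble trigger. Day 2 curves may rise above the blank yet repeat badly and fail to come down within 90 minutes. Their area then cannot be calculated, and their peaks read too high. TFPI also inhibits factor Xa and early prothrombinase, which may explain why blockade can help without detectable tissue factor.

Answer 3. Choose citrate tubes specifically for low contact activation, and discard the first one drawn. An untested plastic tube might activate the plasma enough to raise the blank. This approach is unproven for stored red cell vesicles, so adjust the antibody dose until day 2 curves finish, and verify that vesicle-free treated plasma stays flat throughout.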